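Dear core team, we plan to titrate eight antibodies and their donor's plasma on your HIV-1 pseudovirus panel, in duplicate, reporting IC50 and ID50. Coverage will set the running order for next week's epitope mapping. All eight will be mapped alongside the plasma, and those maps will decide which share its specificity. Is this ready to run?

Thanks for the request. Ranking candidates by a fixed bar made me pause, because real but weak cases can vanish beneath it. An antibody that levels off at 40% inhibition has no IC50, and can be dropped as narrow even when it recognizes the same site as the plasma.

That loss requires the score to remove candidates, or decide their fate, before anything else examines them. Yours only arranges a queue. An antibody with poor coverage will be mapped last, and judged on the same evidence as the rest.

So yes, it's ready. Send the eight antibodies and the plasma, and we'll run the duplicates and return the standard IC50 and ID50 table.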